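When you delete a gene in existing muscle fibers while satellite cells are fusing with them, continued tamoxifen may reach more nuclei than you intend. With HSA (ACTA1)-CreERT2 in adult mouse plantaris overloaded by synergist ablation, whole-muscle mRNA from floxed myomaker, whose expression depends on the satellite lineage, falls when dosing continues after surgery. It stays undiminished when dosing ends beforehand. Giving maintenance doses could lead you to credit existing fibers with a function of incoming cells.

Timing is a likely reason for the difference but not an established one, since the schedules also differ in total dose and time from last dose to harvest. Continued dosing probably deletes the gene in nuclei descended from satellite cells. One possible explanation is that the promoter switches on in differentiating progenitors before they fuse. Alternatively, Cre may stay confined to fibers and act on new nuclei after fusion.

Results differ between labs, so check your own line. To settle whether timing matters, run both schedules side by side with matched total doses and a vehicle control, and compare your target's mRNA in overloaded muscle. Use PCR to detect the deleted allele in unoperated fibers and in sorted, unfused myogenic cells, including differentiating ones, 3–7 days after surgery. Deletion in unfused cells only with continued dosing means that those doses cost you fiber specificity. Deletion only in fibers suggests that progenitors are spared, though their nuclei may still recombine after fusion.

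The first schedule to try is five daily intraperitoneal doses of 0.075 mg/g before surgery and no tamoxifen afterward. As an added precaution, consider a two-week washout before operating. Confirm that this course deletes the gene in fibers, and measure how much expression incoming nuclei restore during overload. Weak deletion or substantial re-expression makes a negative result inconclusive.

Don't assume that the effect carries over to other HSA lines, genes or muscles, or to injury, exercise or postnatal growth. Continued dosing remains right when you target the satellite lineage with Pax7-CreERT2, where it deletes myomaker efficiently.

If your conclusion concerns existing fibers alone, check which cells recombine, and try finishing tamoxifen before surgery as your first option.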